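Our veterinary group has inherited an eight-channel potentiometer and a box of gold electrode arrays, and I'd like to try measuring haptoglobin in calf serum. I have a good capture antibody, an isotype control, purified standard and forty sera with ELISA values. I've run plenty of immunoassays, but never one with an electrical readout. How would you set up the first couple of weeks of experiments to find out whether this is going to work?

I'd spend week one looking for a specific signal in buffer and week two on serum. Treat it like an ELISA, incubating in PBS, but rinse and read in one batch of 0.01× PBS, because physiological salt screens the protein's charge. Expect millivolts, in either direction.

Use the first two days to check stability. Record open-circuit potentials of cleaned gold against an Ag/AgCl reference, ideally double-junction, since leaking salt changes dilute buffer. Practise solution changes, keeping volume, temperature and reading time fixed.

Next, coat overnight with 1 mM mercaptoundecanoic acid in ethanol, if the array insulation tolerates it. Activate for 15 minutes with 200 mM EDC and 50 mM NHS in MES at pH 5.5 to 6, couple antibody at 50 µg/mL for an hour, quench with ethanolamine and block. Give four channels capture antibody and four isotype, and never let them dry. Check your blocker by ELISA, because bovine products may contain haptoglobin.

Run mock incubations until successive readings agree within about 1 mV. Then try tenfold steps from 1 ng/mL to 10 µg/mL, incubating for 20 minutes and reading five minutes after rinsing. Use three separate arrays, and include an unrelated protein. Plot capture and isotype separately before subtracting, because a control that is steady in buffer can still shift after contact with protein, creating or hiding a signal. If it does, try storing all electrodes overnight at 4 °C in a dilute second protein blocker, then retest both.

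In week two, test low and high serum pools at 1:1,000, 1:10,000 and 1:100,000. Sick calves can reach around 1 mg/mL, so you can dilute away much of the background. Check spike recovery, then run eight to ten sera blind on fresh electrodes, saving the rest for validation. Avoid haemolysed samples initially, since haemoglobin binds haptoglobin.

I'd continue if relevant concentrations exceed the blank and protein-exposed controls by three standard deviations, recovery is 80 to 120%, and the ranking matches the ELISA. If the standards give nothing, run an enzyme-labelled assay on the electrode. No binding means the coating needs work, while binding without voltage calls for antibody fragments or an amperometric readout on a potentiostat.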